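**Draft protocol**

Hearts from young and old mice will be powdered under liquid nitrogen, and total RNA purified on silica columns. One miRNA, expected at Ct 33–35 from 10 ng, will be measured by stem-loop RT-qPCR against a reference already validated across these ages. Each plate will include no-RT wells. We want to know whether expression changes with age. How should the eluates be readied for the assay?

**Comments**

Reference drift with age would normally worry me, but yours is validated.

The target's scarcity matters more. Near any detection limit, a weak response to some other molecule can rival the real signal.

Genomic DNA passes through columns, and 10 ng of it can give Ct 34–36. Your carryover should be smaller, so interference is only a possibility, but it could raise readings and mask a decline.

Stem-loop assays can register the precursor's gene, mostly through reverse transcription, probably because the enzyme accepts DNA. Blank no-RT wells therefore cannot clear these samples. Add these steps:

1. Incubate 5 µg RNA, 4 units of RNase-free DNase I, buffer and 40 units of RNase inhibitor in 20 µL for an hour at 37°C.
2. Add EDTA to 5 mM, heat at 75°C for 10 minutes, and chill.
3. Remeasure, and reverse transcribe 10 ng.
4. Compare with mock-treated aliquots from both ages. If normalised values agree within replicate error, digestion is optional.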